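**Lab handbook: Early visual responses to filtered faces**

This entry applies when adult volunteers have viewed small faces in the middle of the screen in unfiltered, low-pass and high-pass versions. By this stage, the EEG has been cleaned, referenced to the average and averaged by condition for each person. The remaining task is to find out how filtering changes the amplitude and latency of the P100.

Pooling O1, Oz and O2 is customary, but high-pass faces can drive all three negative, spoiling the measurement.

1. Measure every condition at PO7 and PO8, where a positive peak is likelier.
2. Check each condition's polarity at all five sites, keeping only consistently positive ones. Collapsed averages can conceal the reversal, and it may not occur in every lab.
3. Set one window around all peaks, stretching 60 to 140 ms later if required. Expect no particular order, because high-pass peaks are variously reported as earlier, later, smaller and larger.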